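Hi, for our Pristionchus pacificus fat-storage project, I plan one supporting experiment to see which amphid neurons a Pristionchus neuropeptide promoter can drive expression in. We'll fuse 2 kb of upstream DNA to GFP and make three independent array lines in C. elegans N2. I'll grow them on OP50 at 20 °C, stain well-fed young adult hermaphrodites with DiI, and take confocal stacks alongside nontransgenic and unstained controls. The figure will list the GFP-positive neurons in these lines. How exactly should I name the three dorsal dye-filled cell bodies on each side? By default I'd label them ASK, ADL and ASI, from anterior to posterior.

The promoter comes from Pristionchus, but the cells you are naming belong to C. elegans N2, so differences in neuron position or dye uptake between the species don't affect the labels. In N2, DiI normally fills six amphid pairs: ASK, ADL, ASI, AWB, ASH and ASJ. The first three form the dorsal row, with ASK in front, ADL in the middle and ASI behind.

DiI can bleed into the green channel, which would make a filled neuron look GFP-positive. Your stained nontransgenic animals will reveal that, along with any autofluorescence, while the unstained transgenics show the GFP pattern without the dye or the soak. Starvation and dauer development can change amphid gene expression, but you are using well-fed young adults, and the unstained animals would also expose a change caused by time off food during staining.

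The arrays could matter if a high promoter copy number or abundant GFP disturbed a neuron enough to displace it or stop it filling. That would be visible as an incomplete or irregular trio compared with the nontransgenic animals, and three independent lines guard against a quirk or mosaic loss of any one array. If you use a roller co-injection marker, it will twist the body, but confocal stacks preserve the positions of the filled cells relative to one another, so the dorsal row remains recognizable.

Finally, the promoter might be read differently in its native species. Your figure lists the positive neurons in these C. elegans lines, which is a claim the experiment directly supports.

None of this poses a real risk to your default naming. Go ahead and label them ASK, ADL and ASI from anterior to posterior, which is ASKL, ADLL and ASIL on the left and ASKR, ADLR and ASIR on the right.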